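When success has several requirements, a test of only the first will pass some failures. Pseudomonas colonies that clear milk agar are often counted as cooperators that digest protein for the population. But clearing mainly reports one enzyme, and growth on milk protein needs a second. Some mutants clear the agar normally while depending on neighbours for that second enzyme.

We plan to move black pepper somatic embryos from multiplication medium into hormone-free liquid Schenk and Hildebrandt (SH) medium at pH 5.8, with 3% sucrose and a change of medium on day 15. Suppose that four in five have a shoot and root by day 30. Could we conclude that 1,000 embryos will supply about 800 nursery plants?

Here too, passing one requirement is taken as passing them all, which inflates the total.

- The cleared halo corresponds to the emerged root.
- The unseen second enzyme corresponds to root strength.
- Growing without neighbours corresponds to living in soil.

Expect nearer 400 plants. Sucrose leaves pepper plantlets glassier and weakly rooted, and about half die even after a charcoal rooting passage.

Unlike the bacterial defect, this one is set by the medium and can be prevented there. Glucose gives thick, branched taproots and about 99% survival after direct potting in a controlled room, although the mechanism is unproven. Replace all the sucrose in the conversion medium with 30 g/L glucose, pot at about 30 days, and base the forecast on conversion multiplied by survival after hardening.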